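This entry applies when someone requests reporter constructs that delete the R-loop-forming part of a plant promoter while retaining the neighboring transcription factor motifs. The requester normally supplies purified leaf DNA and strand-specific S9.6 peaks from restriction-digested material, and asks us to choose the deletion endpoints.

1. Remap before designing, because restriction-defined peaks overshoot hybrids and could make you delete neighboring motifs.
2. Incubate DNA overnight at 37 °C with mung bean nuclease, 5 U per 100 µl. It removes the displaced strand and cleaves junctions, largely sparing hybrids.
3. Do not substitute S1, whose shifted boundaries and less faithful maps would misdirect the deletion.
4. Extract, sonicate to about 250 bp, capture with S9.6 and sequence strand-specifically.
5. Choose endpoints from read-start pileups, allowing a margin because edges are population averages.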